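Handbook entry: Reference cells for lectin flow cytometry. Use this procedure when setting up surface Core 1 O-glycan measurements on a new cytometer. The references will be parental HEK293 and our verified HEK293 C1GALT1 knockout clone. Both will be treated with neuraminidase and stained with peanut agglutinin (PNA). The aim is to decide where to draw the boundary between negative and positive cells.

1. Read the genotype on the clone record, because it determines what dim staining means. HEK293 and SH-SY5Y cells lacking the chaperone COSMC retain weak PNA binding, probably from a little real Core 1. In HEK293, that binding depends on the homolog COSMC2. Our clone lacks C1GALT1, the synthase itself, so neither chaperone has an enzyme to support and no further editing is needed.

2. Incubate both lines with 100 mU/ml neuraminidase for one hour at 37 °C. This removes the sialic acid that hides Core 1 from PNA.

3. Stain with 0.2 μg/ml biotinylated PNA, followed by fluorescent streptavidin. Include a tube without lectin to show the fluorescence contributed by the cells and detection reagent.

4. Confirm that parental cells are bright, which shows that the staining worked. Reclone the knockout if a few of its cells are equally bright, since that suggests unedited cells.

5. Treat faint staining across the knockout population as ordinary background, and place the positive gate just above it.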